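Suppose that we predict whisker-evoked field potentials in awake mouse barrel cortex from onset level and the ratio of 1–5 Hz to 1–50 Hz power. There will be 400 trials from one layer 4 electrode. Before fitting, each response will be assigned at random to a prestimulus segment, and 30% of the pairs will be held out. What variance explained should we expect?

The ratio uses a boundary drawn for one condition, anesthesia, in another. Such a summary can discard useful variation, and so lower a score wherever there is a real relationship to find. In awake barrel cortex this band may miss about a third of the predictable variance, probably because waking states also differ at higher frequencies.

Here, however, random assignment breaks the link between every response and its preceding activity. The ratio may well describe the cortex poorly, but a perfect description would predict these responses no better.

Run the analysis with 1–5 Hz as planned. Expect a held-out score near zero, or slightly negative because the model fits some noise.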